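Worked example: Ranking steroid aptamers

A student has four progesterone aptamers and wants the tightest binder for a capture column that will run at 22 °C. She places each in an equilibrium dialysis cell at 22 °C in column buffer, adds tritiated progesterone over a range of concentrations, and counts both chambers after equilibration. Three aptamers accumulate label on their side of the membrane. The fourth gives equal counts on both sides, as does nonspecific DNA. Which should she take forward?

A binding signal can disappear or invert with temperature, despite continued binding, when it depends on the aptamer changing shape. That is why candidates on transistor sensors need comparing at several temperatures. Here, however, scintillation counting registers retained progesterone whether or not the DNA refolds, and the measurement matches the column's conditions. The ordinary analysis applies. She should subtract free from total ligand to obtain bound ligand, fit bound = Bmax·c/(KD + c) against free concentration c, and advance the lowest KD. The fourth aptamer shows no detectable binding and can be dropped.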